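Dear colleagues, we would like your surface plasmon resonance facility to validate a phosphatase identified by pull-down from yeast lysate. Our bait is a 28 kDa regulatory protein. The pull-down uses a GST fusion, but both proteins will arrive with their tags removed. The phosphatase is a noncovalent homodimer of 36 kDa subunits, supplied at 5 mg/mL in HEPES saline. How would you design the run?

Thank you for the details. The usual concern is binding through GST, which cannot occur on the chip with your tags removed.

We would pay more attention to the move from a dilute mixture to a concentrated, self-associating protein. Concentration favours assembly, and a site enclosed by protein structure is invisible to a binding assay. Something comparable happens with a mutant bacterial surface protein that antibodies detect after unfolding but miss on intact cells, probably because its fold hides their sites.

Your bait might recognise a face that is free on single subunits in lysate but sealed inside the dimer. Both orientations would then be negative despite a real interaction. There is precedent for such monomer-only binding, apparently at the interface, though only from one pair.

We will therefore amine-couple a little phosphatase with light activation, log its response, and titrate bait from 0.05 to 25 µM without acid regeneration. We will also run the reverse. Should neither bind, we will pulse the phosphatase with 10 mM glycine for 30–60 seconds, beginning at pH 3 and going toward pH 2 if necessary. Once the immobilized response has halved, we will repeat the titration, with unrelated proteins as stickiness controls. If it doesn't halve, we will report a negative as unresolved.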